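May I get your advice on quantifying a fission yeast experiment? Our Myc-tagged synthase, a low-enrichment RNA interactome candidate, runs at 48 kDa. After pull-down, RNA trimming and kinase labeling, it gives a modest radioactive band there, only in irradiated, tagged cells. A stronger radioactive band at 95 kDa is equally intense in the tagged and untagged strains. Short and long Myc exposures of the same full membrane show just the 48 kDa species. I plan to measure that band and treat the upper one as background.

Your plan is sound. An unexpected radioactive band deserves pursuit when it depends on the tag and lines up with a minor tag-reactive species. In that situation, a small share of the protein might account for much of the binding, and you would score it separately and eliminate cleavage after lysis before proposing a subpopulation.

Your 95 kDa signal is just as strong without the tag, so it does not depend on recovering the synthase. It also has no Myc counterpart. You can call it purification background.

Draw a box around the 48 kDa band and subtract the counts from the equivalent box in the irradiated, untagged lane. Divide the remainder by the Myc intensity from an exposure that is not saturated. Treat the unirradiated sample and your replicates consistently, and show the full membrane with the upper band marked as nonspecific.

You can then state that the synthase crosslinks to RNA in cells. Avoid translating the modest signal into an affinity, because crosslinking and labeling efficiencies also affect its strength.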